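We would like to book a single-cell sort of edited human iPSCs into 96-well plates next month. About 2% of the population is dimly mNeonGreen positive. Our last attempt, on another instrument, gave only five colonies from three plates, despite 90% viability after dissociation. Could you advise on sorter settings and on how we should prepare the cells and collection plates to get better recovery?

Five colonies from three plates most likely reflects death after sorting, so I would combine a gentle sort with better survival medium. Use a 100 µm nozzle at about 20 psi or lower, single-cell mode and a few hundred events per second. Check deposition on a plate lid, including the corner wells, since misalignment also produces empty plates.

Bring unedited parental cells, prepared identically, to set the gate. After excluding doublets and DAPI-positive cells, plot mNeonGreen against a neighbouring channel to separate dim positives from autofluorescent cells, which are often unhealthy.

Let the cells recover for at least five days after editing, and harvest at 60 to 70% confluence following an hour in 10 µM Y-27632. Dissociate with Accutase for 5 to 8 minutes, pipette gently and pass through a 35 to 40 µm strainer. Bring 1 to 2 million cells at about 1 million per mL in HEPES-buffered medium with Y-27632, and aim to finish within an hour of harvest.

Coat the plates with laminin-521 at 5 to 10 µg/mL, or Matrigel if your line clones well on it. Add 100 µL per well of StemFlex or mTeSR Plus with CloneR2 or CEPT, both of which usually outperform Y-27632 alone. Equilibrate the plates in the incubator and bring them out one at a time. After sorting, spin at 100 × g for one minute and incubate immediately. Leave them for 48 to 72 hours, top up gently, then change half the medium every other day.

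Score colonies at days 7 to 10. Recovery of 20 to 40% is a reasonable target, depending on the line, so four plates should suffice. Include a parental plate, as good growth there alone would implicate the edit or the gate.

Finally, bulk sort a few thousand positives into one coated well. If cloning fails, you can expand these and re-sort, or seed sparsely and pick colonies by hand.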